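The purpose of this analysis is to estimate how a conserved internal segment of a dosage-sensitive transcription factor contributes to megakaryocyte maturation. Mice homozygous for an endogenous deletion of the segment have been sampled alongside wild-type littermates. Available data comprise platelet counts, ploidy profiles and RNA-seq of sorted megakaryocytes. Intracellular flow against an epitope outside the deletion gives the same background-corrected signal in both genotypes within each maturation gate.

The primary contrast will be homozygous deletion versus wild type. That contrast can understate a segment's role when its removal increases the amount of factor, since more of a weakened protein can partly restore function. Such alleles call for deletion-over-null animals and a choice of genotype based on abundance. Here, staining of a shared epitope shows equal abundance at matched stages, so the existing cohort already provides the appropriate comparison.

Platelet counts and the proportion of high-ploidy cells will be modelled with genotype as the predictor of interest, accounting for sex and litter. The individual mouse will be the unit of analysis. Effects will be reported with 95% confidence intervals.

RNA-seq counts will be analysed with a negative binomial model that includes preparation batch, using a false discovery rate of 5%. Global expression profiles will be inspected to confirm that the sorted populations are of comparable maturity.

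Genotype effects will be interpreted as the consequences of losing the segment at normal protein abundance. The staining data will accompany the results, and no further breeding is planned.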